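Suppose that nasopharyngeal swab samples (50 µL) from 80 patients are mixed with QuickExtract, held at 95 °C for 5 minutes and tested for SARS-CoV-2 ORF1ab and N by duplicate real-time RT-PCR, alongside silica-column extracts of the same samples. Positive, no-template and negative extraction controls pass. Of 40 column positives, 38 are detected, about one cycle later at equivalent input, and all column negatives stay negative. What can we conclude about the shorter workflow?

I start with what QuickExtract was made for, which is releasing DNA from material such as buccal cells and hair for direct PCR. That relies on the sample lysing readily, the target surviving heat, and the unpurified lysate being tolerable to the enzymes. A swab eluate is fairly dilute, and an enveloped virus is easily opened by detergent and heat. The less obvious fit is the target, since RNA is more vulnerable than DNA to hot hydrolysis and nucleases.

Could five minutes at 95 °C leave virions intact or destroy much of the RNA? Some strand breakage is likely, but RT-PCR needs only roughly a hundred intact bases, so a fragmented genome still amplifies. To undermine the workflow, losses would need to be something like tenfold, which would cost over three cycles. The observed delay is about one cycle at equivalent input, so lysis, degradation and inhibition together cost only about twofold relative to the column. Heating is therefore not causing a large distortion here.

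I also wonder about the two misses. A twofold loss would readily drop samples near the detection limit, and columns can concentrate RNA in routine use. Sporadic inhibition by mucus is possible too, and the column Ct values of those two samples would help distinguish these explanations. Neither overturns the agreement in the other 78.

I conclude that the shorter workflow is a workable substitute for column extraction with this assay and collection medium, at a small cost in sensitivity. Positive agreement is 95% (95% confidence interval roughly 83–99%), and negative agreement is 40 of 40 (lower bound roughly 91%). The misses are most likely weak positives, so I would keep column extraction for cases where detecting very low viral loads matters.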